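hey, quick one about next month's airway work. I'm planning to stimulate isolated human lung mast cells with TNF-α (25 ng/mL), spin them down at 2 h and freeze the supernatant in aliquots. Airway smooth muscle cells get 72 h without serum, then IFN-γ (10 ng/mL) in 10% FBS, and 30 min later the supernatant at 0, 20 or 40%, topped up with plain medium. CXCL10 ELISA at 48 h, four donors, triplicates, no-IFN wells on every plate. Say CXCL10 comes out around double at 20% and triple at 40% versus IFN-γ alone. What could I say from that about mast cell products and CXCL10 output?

If this result were wrongly credited to mast cells despite clean controls, the likely source would be the transfer step. Spinning removes cells but leaves the added TNF-α, little of which should disappear in two hours. The muscle would receive up to 5 ng/mL at 20% and 10 ng/mL at 40%. Those are fully active concentrations, and TNF-α synergizes strongly with IFN-γ to induce CXCL10 in airway smooth muscle, easily enough for a doubling or tripling. The no-IFN wells could look reassuring because TNF-α alone induces much less, while the plain-medium comparison contains no TNF-α at all.

Carried-over IgE or anti-IgE could matter with receptor-triggered activation, but neither is added here.

The result would therefore show only that the supernatant mixture increases CXCL10, with residual TNF-α the likeliest cause. It would not establish a mast cell contribution, and could even conceal inhibition. The necessary comparator is cell-free mast cell medium containing 25 ng/mL TNF-α, incubated, spun and frozen identically, then added at 20% and 40% with IFN-γ and matched serum. Only a difference from that can be attributed to mast cells. Alternatively, wash the mast cells after stimulation and collect into fresh medium, accepting the loss of early products.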